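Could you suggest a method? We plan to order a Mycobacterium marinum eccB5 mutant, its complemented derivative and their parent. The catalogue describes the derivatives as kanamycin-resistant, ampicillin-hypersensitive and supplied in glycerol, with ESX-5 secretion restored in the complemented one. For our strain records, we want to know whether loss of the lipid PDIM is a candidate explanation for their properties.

Any strain living without a normally essential gene makes me ask what else changed, since isolation favours cells that can compensate. ESX-5 mutants get by with a leaky outer membrane, sometimes while making PDIM. Lipid analysis therefore misleads when it is used to declare their barrier sound.

Your strains, though, are already listed as hypersensitive to ampicillin, even with secretion restored. The barrier test has been done, and you are looking for an explanation of the failure. That is the proper use of lipid analysis.

Go ahead with ordinary thin-layer chromatography. Extract apolar lipids from equal amounts of all three strains and run them beside a PDIM standard. If both derivatives lack the parent's PDIM, record its loss as a plausible cause. If they retain it, record the cause as unexplained.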